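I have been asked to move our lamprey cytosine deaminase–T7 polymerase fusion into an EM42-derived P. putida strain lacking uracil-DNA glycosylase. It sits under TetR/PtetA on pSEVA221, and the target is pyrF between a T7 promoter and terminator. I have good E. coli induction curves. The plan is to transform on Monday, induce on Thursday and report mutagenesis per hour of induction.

My clock may really start on Monday. This cassette can be essentially constitutive in this lineage despite the low copy number, so I should expect about 1-fold induction. Dividing by Thursday's exposure would credit days of mutations to a few hours.

That expectation rests on slim evidence, and some other TetR/PtetA designs work in P. putida. I'll put GFP into our exact construct and run cytometry in both hosts at zero, one and two hours, with zero or 0.5 µM anhydrotetracycline. With empty-vector medians as background, I'll calculate (induced − empty)/(uninduced − empty).

If the peaks are bright and overlap, timed mutagenesis needs another regulator or a retuned one. If continuous evolution will do, I'll count time from transformation and adjust intensity through the enzymes. Restoring glycosylase or using rat deaminase should bring tens of mutations per selected clone down to around one, though those aren't population averages.

For calibration, I'll divide dilution-corrected counts on uracil plus 5-fluoroorotic acid by those on uracil alone. I also need a polymerase-only control, since polymerase itself raises resistance in this background.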